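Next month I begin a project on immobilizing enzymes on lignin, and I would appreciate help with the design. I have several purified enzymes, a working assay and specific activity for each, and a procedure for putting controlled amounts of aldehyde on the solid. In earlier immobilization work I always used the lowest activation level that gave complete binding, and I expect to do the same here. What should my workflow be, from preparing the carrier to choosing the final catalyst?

The most important change is to begin with heavy activation. Your old rule works when the material between attachment points leaves protein alone. Lignin is hydrophobic and can give complete binding with no reactive groups at all, so that rule would steer you toward the barest surface. Such a surface can be much more inactivating, probably because backbone contact outweighs the strain of additional bonds.

First, make a carrier near 1.5 mmol of aldehyde per gram, with one lower and one higher level if supplies permit. Hold incubation time constant and use 5 mg of protein per gram throughout. Do this for each enzyme, because the evidence is slim and the optimum is unknown. Many lipases are activated by hydrophobic surfaces and may behave differently.

Second, prepare a blank by destroying the aldehydes with sodium borohydride before the carrier meets any protein. Appreciable uptake by the washed blank demonstrates noncovalent adsorption.

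Third, measure each washed catalyst directly and order the candidates by activity per gram. Record yield as the fraction of offered activity missing from the supernatant, and recovery as the specific activity of bound enzyme over that of free enzyme.

Fourth, shield the backbone wherever good yield, weak recovery and a sticky blank coincide. Give the activated lignin an overnight incubation with 10 mg/mL polyethyleneimine at pH 10, followed by borohydride reduction and washing. Let enzyme bind ionically for one hour in 10 mM phosphate at pH 8. If you need covalent attachment, graft on glucosamine and oxidize it with periodate instead. Do not count on glycerol, ethanol or detergent in the binding buffer as a substitute.

Fifth, extract samples of reversibly bound catalysts with 3 M sodium chloride followed by ethanol, and examine the fractions by electrophoresis. A band that appears only with ethanol points to lingering hydrophobic contact.

Finally, run your best catalysts through repeated reactions. Keeping about a tenth of the specific activity is respectable on lignin, and some enzymes will need a different material.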